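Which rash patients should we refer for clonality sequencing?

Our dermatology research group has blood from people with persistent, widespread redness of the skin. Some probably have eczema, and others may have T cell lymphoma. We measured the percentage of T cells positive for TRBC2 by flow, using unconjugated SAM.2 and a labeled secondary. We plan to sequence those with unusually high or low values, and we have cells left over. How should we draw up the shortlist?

Normal αβ T cells divide between TRBC2 and TRBC1 at roughly 1.6 to 1, with very few lacking both. Your low values could thus mean a TRBC1 expansion, receptor loss or simply faint staining. The antibody clone matters: SAM.2 can undercount enough to make an ordinary sample look skewed, and TRBC2/(TRBC1 + TRBC2) stays biased when it does.

Restain before shortlisting. Put anti-TRBC2 and directly labeled JOVI.1 (anti-TRBC1) together with CD3, TCRγδ and a viability dye, making sure JOVI.1 stays bright and the secondary sees only its own primary. Gate viable CD3+TCRγδ− singlets.

Findings on these reagents are inconsistent across labs, so run several healthy controls first. Expect two well-separated populations with only a few percent outside them. Otherwise, try JX1.1 or KFNM. Then express each patient's four quadrants as percentages of all αβ cells, and refer those with a chain-restricted or convincingly receptor-negative population.

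Counting TRBC1-negative cells as TRBC2+ is a backup for healthy controls with two clean peaks only. Lymphomas can lack both chains, and even your eczema patients could show spurious dim subsets with TRBC1 alone.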